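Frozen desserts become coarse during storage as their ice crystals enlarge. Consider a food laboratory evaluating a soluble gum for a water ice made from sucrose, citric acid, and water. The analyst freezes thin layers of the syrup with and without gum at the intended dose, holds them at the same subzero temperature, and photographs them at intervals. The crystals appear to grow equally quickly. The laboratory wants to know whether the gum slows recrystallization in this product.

The paired comparison answers this question. A negative result needs further work when an additive is tested in plain solution but used to freeze cells, since inhibition may appear only in their presence. Although evidence for that effect is sparse, it is readily checked by also comparing cells with and without additive. This water ice contains only sugar, acid, and water, so there are no cells whose influence could have been missed.

The analyst should therefore proceed normally. At each time point, average the sizes of the ten largest crystals per field to obtain G. Use at least three independently prepared batches, keeping sugar concentration, layer thickness, and temperature equal, because each affects crystal growth. Plot G against time, and calculate G(syrup with gum)/G(syrup) at the final time, with a confidence interval.

A ratio clearly below one indicates inhibition. If the curves overlap and the interval lies closely around one, the correct conclusion is that the gum gives no detectable inhibition in this recipe at the dose, temperature, and duration tested.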